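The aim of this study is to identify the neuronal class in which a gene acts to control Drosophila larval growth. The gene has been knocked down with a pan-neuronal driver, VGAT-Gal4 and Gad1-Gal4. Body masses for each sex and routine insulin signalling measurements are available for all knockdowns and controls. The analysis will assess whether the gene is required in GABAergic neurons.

Agreement between drivers will not establish this, because the common lines mark different, partly GABA-positive larval populations, and VGAT-Gal4, unlike Gad1-Gal4, includes the growth-regulating insulin-producing cells (IPCs). Even if insulin signalling is normal, we will test Ilp2-Gal4 knockdown and subtract IPCs from VGAT-Gal4 using Ilp2-LexA and LexAop-Gal80. We will validate this unproven combination by reporter loss. Against matched controls, complete rescue will implicate IPCs, partial rescue will suggest several sites, and no rescue will indicate other cells. Conclusions will name the driver until a GABA-validated intersection supports more.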